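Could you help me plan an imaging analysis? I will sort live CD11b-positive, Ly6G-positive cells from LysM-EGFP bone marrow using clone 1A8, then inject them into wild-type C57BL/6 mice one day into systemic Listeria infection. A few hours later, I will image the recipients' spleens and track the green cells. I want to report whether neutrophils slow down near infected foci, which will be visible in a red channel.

You can track the green cells and call them neutrophils.

Naming becomes a problem when the infected animal itself carries LysM-EGFP. Its splenic neutrophils and monocytes are both green, and their resting difference in brightness disappears during established systemic Listeria infection. Cells recognised by EGFP alone then have to be reported as myelomonocytic. Your recipients are wild type, so their monocytes contain no EGFP, and your donor cells are identified by antibodies before they go in. Green only tells you where those cells are.

I would run the experiment in the ordinary way.

1. Sort the donor cells gently, and rerun a small aliquot to record purity and viability, as you would for any transfer.
2. Inject the same number into each recipient promptly, because neutrophils deteriorate outside the animal. Keep the interval before imaging constant.
3. Image an infected mouse that has received no cells to establish the tissue's autofluorescence. Set your detection level above that background.
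4. Collect stacks often enough to follow individual cells, for example every 20 to 30 seconds, while holding the tissue at body temperature.
5. Outline the foci in the red channel, and decide what distance counts as near before you look at any speeds.
6. Correct for drift and track all donor cells that you can follow reliably. Include the fainter ones, since their identity comes from the same sort.
7. Calculate speed as path length divided by elapsed time. Compare near and distant track segments within each recipient, and treat the mouse as the replicate.

You do not need an extra comparison of neutrophil and monocyte fluorescence, and a pooled name would throw away information that the sort gives you. State the sorting markers in your methods, and label the result as the speed of transferred neutrophils.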